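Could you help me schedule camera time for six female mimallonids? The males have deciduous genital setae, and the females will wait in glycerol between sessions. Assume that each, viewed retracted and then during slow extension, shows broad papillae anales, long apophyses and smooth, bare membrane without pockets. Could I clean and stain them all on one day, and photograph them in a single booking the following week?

Most people would fear that the preparations might dry out over a week, but glycerol prevents that.

The part I paused over was cleaning ahead of photography, since processing tends to remove whatever is barely attached and leave no sign that it existed. Some mimallonid females carry loose setae, apparently from the male, in pouches, and extension can force most of them out. A late photograph then understates what was there.

That requires a pouch or some lodged material, though. On your description, inspection both before and during extension shows neither, and those are exactly the conditions in which routine preparation is appropriate. The males' setae don't change that.

So make the single booking. Clean and lightly stain all six together, keep each in its own labeled vial, and take the dorsal and ventral anatomical views the following week.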